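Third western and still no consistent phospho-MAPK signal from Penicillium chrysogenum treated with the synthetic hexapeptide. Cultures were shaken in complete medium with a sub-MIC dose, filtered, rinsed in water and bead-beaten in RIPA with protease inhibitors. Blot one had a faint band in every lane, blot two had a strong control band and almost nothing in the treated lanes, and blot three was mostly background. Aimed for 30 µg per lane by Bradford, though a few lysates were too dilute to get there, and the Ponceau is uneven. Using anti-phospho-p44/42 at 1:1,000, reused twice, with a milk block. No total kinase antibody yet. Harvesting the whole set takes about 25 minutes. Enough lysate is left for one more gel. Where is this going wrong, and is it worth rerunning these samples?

The likeliest problem is sample preparation, and I wouldn't spend the last lysate on a treatment comparison. Without phosphatase inhibitors, and with a harvest that can itself activate MAPKs, the original signal probably wasn't preserved. I'd fix these in order:

1. Phosphate is being lost in the lysate. Add 50 mM sodium fluoride, 1 mM activated orthovanadate and 20 mM beta-glycerophosphate, or a commercial phosphatase inhibitor cocktail, and keep everything cold.
2. The harvest is changing the signal. These kinases respond within minutes, and a water rinse is a hypotonic shock that can activate the cell wall integrity pathway. Skip the rinse, and filter and freeze each culture in liquid nitrogen within a minute. Stagger dosing so exposure times match, alternating controls and treated flasks.
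3. Loading is uneven, which alone could explain blot two, so check its Ponceau. Grind frozen mycelium and use less buffer. Switch to BCA, since RIPA detergents interfere with Bradford, and load an amount every sample can reach, even if that is 15 to 20 µg.
4. Detection is adding noise. Use fresh antibody at 1:1,000 in 5% BSA in TBST overnight at 4 °C. Reused antibody and milk can both weaken phospho signals.

Use the leftover lysate only to test detection, including the strong control from blot two. A clean band in the mid to high 40 kDa range would fit the cell wall integrity MAPK, and a second may appear near 41 kDa. A blank would be inconclusive.

Then grow fresh cultures and sample at 0, 5, 15, 30 and 60 minutes, with vehicle controls and Congo red or calcofluor white as a positive control. Normalise to total protein for now, as mammalian total ERK antibodies may not recognise the fungal kinase.

If the positive control responds and the peptide doesn't, try a higher dose before concluding there is no effect. If it stays erratic, bead-beat directly in cold 20% TCA, which stops phosphatases immediately.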